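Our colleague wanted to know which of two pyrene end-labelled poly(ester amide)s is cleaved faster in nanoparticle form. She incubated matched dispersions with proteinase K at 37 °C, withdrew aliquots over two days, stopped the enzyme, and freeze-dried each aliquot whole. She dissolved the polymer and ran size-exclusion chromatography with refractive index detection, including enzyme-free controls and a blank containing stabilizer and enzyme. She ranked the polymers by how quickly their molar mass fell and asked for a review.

Her ranking rests on a suitable measurement, and she can go ahead with it.

These materials do need special care when degradation is inferred from the label's emission bands in water. The third-to-first band ratio starts near 0.61, rises as the particles degrade, and may peak and then partly subside while digestion continues. One reading can then belong to either an early or a late stage, and rates have to be compared by time to the peak.

Her signal, however, comes from a refractive index detector after the dissolved chains have been separated by size. The polarity around the pyrene plays no part in it, so a falling molar mass has its usual meaning of chain cleavage.

She should finish in the normal way, using the blank to identify stabilizer and enzyme signals and applying the same calibration and integration rules throughout. She can then plot M_w(t)/M_w(0) for each polymer beside its control. The one that declines sooner, by more than the replicate scatter, is cleaved faster under these conditions.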